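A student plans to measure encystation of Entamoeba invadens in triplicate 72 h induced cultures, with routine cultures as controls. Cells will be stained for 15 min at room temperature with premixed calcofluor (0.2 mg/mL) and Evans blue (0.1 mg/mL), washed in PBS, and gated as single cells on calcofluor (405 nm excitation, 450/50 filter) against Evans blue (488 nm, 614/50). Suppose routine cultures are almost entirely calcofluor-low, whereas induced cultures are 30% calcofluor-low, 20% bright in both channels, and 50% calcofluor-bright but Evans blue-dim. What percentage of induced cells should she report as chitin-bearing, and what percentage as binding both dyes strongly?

Calcofluor binds the chitin of the cyst wall, which trophozoites lack. The obvious reading is therefore that both calcofluor-bright populations bear chitin, giving 20% + 50% = 70%, and that the double-bright 20% bind both dyes strongly.

This would be undone if the double-bright population were an optical artefact. Calcofluor might spill into the Evans blue channel, but it is barely excited at 488 nm and emits mainly in the blue. Moreover, half the cells are calcofluor-bright yet Evans blue-dim, so a strong calcofluor signal does not itself produce a red one. Evans blue emits in the red and cannot account for brightness at 450 nm. A cyst stuck to an Evans blue-stained trophozoite could also appear double-bright, but the single-cell gate should remove most such pairs.

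The other possibility is that calcofluor stains cells without walls. The routine cultures show that ordinary trophozoites stay calcofluor-low under this protocol. Cells damaged during induction may admit Evans blue, but damage does not give them chitin, so they would be expected to fall mainly in the calcofluor-low group. To change the answer materially, nonspecific staining would have to rival that of a cyst wall in a large share of cells, and nothing here suggests that.

Evans blue staining does not cancel the evidence for chitin. A cell with an incomplete or permeable wall can take up both dyes, while a sealed cyst can exclude Evans blue. That distinction bears on maturity and viability, neither of which she is being asked to report.

The straightforward reading holds. She should report **70% of induced cells as chitin-bearing and 20% as binding both dyes strongly**, the latter being part of the 70%, with each given as the mean and spread of her three cultures.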